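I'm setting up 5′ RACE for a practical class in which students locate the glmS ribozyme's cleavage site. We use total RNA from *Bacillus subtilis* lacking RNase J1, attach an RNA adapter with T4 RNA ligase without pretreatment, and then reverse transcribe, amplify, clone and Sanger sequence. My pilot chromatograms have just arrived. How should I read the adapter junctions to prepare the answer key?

Expect junctions at +3, counting the first nucleotide after cleavage as +1. Your ligase requires a 5′-monophosphate, whereas glmS leaves a hydroxyl. You clone molecules from which an unidentified activity in these cells has clipped two nucleotides, exposing a phosphate. Even unanimous clones will therefore put the apparent cut 2 nt too far downstream.

Split your RNA, treat half with T4 polynucleotide kinase and ATP, and repeat the RACE on both halves. Junctions at +1 should emerge after treatment. In your key, mark the bond just before +1 as the cleavage site.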